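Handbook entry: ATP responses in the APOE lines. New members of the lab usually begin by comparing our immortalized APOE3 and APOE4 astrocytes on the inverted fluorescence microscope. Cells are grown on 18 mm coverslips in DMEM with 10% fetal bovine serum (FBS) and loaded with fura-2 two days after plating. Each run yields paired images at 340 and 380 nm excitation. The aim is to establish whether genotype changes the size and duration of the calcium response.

1. **Keep 10% FBS in the recording bath.** Expect APOE4 peaks roughly 2.5 times those of APOE3 in serum. Ordinary imaging saline erases this gap within 2-5 minutes by increasing calcium entry and store release in APOE3 cells. Neither hurrying nor overnight adaptation helps, and B27 or lipoprotein-deficient serum also conceals the difference.

2. Prepare phenol-red-free DMEM with one lot of FBS, buffered to pH 7.4 with HEPES or CO2. Omitting phenol red lowers background. If saline is required, add 10% FBS to Krebs-HEPES.

3. Wash loaded cells two or three times in this solution and leave them in it for 20-30 minutes. The dye de-esterifies while the cells recover from serum-free loading.

4. Acquire a baseline at 37°C, then perfuse 100 µM ATP made in the same solution. A serum-free reservoir would start withdrawal on the stage.

5. Run withdrawal as its own condition. Give sister coverslips five minutes in serum-free saline or medium with lipoprotein-deficient serum. Record some directly and others after five minutes back in complete serum. A reversible increase confined to APOE3 shows that the bath is responsible.

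6. Correct each wavelength for background before calculating R = F340/F380, because background distorts ratios. Tabulate resting R, peak minus rest, and the fraction of that rise left after 20 seconds. Even in saline, expect APOE4 to rest lower and retain about twice the fraction, so those differences do not prove that your bath was right.

7. Collect at least three passages and test the genotype-by-medium interaction, which asks directly whether the bath changes the gap. If peaks match, inspect the solutions and rule out dye saturation before accepting the result.

8. Confirm with a second serum lot, since the evidence is slim and comes from one pair of lines. The role of lipoproteins is inferred from depletion alone, and serum differs from brain extracellular fluid. For primary or stem-cell-derived astrocytes, pilot both baths and account for sex, which may alter the genotype effect.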